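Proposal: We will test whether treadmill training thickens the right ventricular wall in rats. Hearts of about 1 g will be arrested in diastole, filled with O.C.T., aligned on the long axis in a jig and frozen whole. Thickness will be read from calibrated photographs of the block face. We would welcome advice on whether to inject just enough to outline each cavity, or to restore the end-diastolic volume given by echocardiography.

Review: Many readers will ask about oblique cuts exaggerating thickness, but your jig deals with that.

My concern is that the second option sets a volume in warm, compliant tissue and then applies it to tissue that will be frozen. Water takes up more room as ice, and an enclosure that is itself freezing can hardly stretch to accommodate it. Capacity in life may thus be a poor guide to capacity in the cold.

Here the medium would be pressing on the right free wall, which is both the thinner wall and your endpoint. Torn hearts would have to be dropped. If the thinnest tore most often, the surviving controls would average too thick, and you could miss a real effect of training.

I favour the first option. Small bird hearts can rupture on the right during freezing with only one predicted stroke volume inside, probably for the reason above. Half a stroke volume, roughly a third of an end-diastolic fill, keeps their chambers defined and their walls whole. For rats this is only grounds for suspicion, so please add a pilot. Take stroke volume from your echocardiograms, put half into each ventricle of a few spare hearts, and freeze them exactly as planned. Examine the sections for splits and medium outside the cavity. Go lower if walls tear, and rule out leaks before adding more to a collapsed chamber. Then apply the chosen fraction to trained and sedentary animals alike.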